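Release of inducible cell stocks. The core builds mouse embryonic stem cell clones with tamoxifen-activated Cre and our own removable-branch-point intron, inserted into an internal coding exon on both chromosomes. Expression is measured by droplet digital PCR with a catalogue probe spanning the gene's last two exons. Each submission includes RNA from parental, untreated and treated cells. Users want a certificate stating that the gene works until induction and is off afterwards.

1. Add a probe spanning the join between the host exon's downstream piece and the following exon. The cassette's donor can bypass that piece, sometimes before induction and potentially completely afterwards. However precisely droplets are counted, the catalogue probe scores these faulty molecules as normal.
2. For each probe, divide target copies by reference copies, then express that ratio as a percentage of parental. A shortfall specific to the new probe points to skipping.
3. Require a downstream piece whose length is not a multiple of three and whose omission brings an early stop. Redesign otherwise, because skipping also removes the cassette's stops.
4. Sequence major and minor RT-PCR products running from the preceding exon into several later ones. Cassettes behave inconsistently across genes and no general skipping rate is known, so each allele needs direct evidence.
5. Record any untreated shortfall, and supply parental cells as an additional control. After treatment, a missing junction with a frameshift is compatible with a knockout despite catalogue-positive droplets. Verify by immunoblot if possible.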